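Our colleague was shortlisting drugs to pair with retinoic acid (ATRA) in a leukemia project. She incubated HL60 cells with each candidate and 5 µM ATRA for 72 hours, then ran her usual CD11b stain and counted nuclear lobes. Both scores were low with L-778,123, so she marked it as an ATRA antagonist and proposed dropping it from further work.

Keep the candidate until its granulocytic mRNAs have been measured. Uninterrupted L-778,123 depresses both scores in cells that are still differentiating, so their agreement cannot establish antagonism. She should quantify ITGAM, ITGB2 and JAML at 72 hours. Strong increases over untreated and drug-only samples, patterned like the ATRA response, would overturn her verdict. She should confirm by replacing the treatment with fresh medium after a wash at 24 hours, then checking that surface markers and respiratory burst emerge. Lobes need not return. A block is credible only if living cells also lack transcript induction.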